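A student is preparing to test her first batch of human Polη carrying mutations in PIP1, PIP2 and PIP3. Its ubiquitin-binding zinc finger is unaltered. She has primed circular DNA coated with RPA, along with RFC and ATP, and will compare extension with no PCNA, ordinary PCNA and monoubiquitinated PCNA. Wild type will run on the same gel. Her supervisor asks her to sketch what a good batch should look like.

**What should ordinary PCNA do to the mutant?**
It should reduce extension, apparently because the loaded clamp blocks access to the primer end.

**Will ubiquitin on the clamp restore stimulation?**
No. The zinc finger needs at least one PIP box, so this lane also falls below the no-PCNA lane.

**When should she accept the batch?**
She should accept it if basal activity matches a reference, wild type is stimulated, and both mutant ratios (fraction extended with clamp ÷ without) are below one. Demanding equal lanes would reject good enzyme. Evidence is limited, so cutoffs need verified replicates.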